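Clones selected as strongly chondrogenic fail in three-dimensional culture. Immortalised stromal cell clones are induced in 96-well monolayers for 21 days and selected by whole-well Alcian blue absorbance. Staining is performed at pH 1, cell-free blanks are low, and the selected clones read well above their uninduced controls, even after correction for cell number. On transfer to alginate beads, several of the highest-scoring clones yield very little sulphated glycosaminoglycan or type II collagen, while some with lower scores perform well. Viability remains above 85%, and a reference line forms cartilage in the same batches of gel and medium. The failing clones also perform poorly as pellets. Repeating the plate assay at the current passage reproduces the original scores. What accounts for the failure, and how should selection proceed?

The screen most likely counts stained cells as matrix. Poor clones can turn strongly blue inside their cells on induction while depositing little, and blanks, uninduced controls and cell number cannot correct for this. Versican-rich fibroblastic matrix or dye trapped in dense layers can also score well. Pellet failure and your controls argue against gel, medium or drift.

Before extracting dye, examine good and failing clones at 20× in brightfield and phase contrast. Count only blue between and beyond cells, above uninduced controls. This can flag false positives but may not rank clones.

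Make the final selection in three dimensions, including the lower scorers. Spin 200,000 cells per well in V-bottom polypropylene plates and induce for 21 days with 10 ng/mL TGF-β3, alongside the reference line and uninduced controls. Rank triplicates by glycosaminoglycan per DNA, require safranin O and collagen II staining in sections, then confirm finalists in alginate. Bank each clone early.

If there are too many clones, prescreen monolayers for extracellular blue or day 7 pellets for COL2A1 and ACAN, first checking that this separates your known good and bad clones.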